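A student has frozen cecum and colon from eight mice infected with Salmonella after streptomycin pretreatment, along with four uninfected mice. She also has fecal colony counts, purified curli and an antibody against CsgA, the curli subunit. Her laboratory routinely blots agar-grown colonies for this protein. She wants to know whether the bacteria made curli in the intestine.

**1. Why might the colony protocol mislead her?**

It uses one formic acid treatment. Curli in tissue can survive that and stay in the gel well, leaving no monomer band in a positive sample.

**2. How should she prepare the organs?**

She should grind them under liquid nitrogen, boil 50 mg in 500 µL SDS sample buffer for 10 minutes, pellet at 25,000 × g for 5 minutes and wash twice with water. Three complete rounds follow, each comprising dispersal in 500 µL fresh 90% formic acid in a hood, 1 hour at −80°C and 24 hours in an acid-compatible lyophilizer. She then resuspends in 50 µL sample buffer, spins and immediately loads 20 µL of supernatant unboiled, transferring the gel with its wells attached.

**3. How should she read the blot?**

Bands at 15–17 kDa and twice that, absent from uninfected mice, indicate CsgA monomer and dimer. Signal confined to the well calls for further rounds, even if the purified standard dissociated. Blank lanes warrant caution, especially where colony counts are low.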